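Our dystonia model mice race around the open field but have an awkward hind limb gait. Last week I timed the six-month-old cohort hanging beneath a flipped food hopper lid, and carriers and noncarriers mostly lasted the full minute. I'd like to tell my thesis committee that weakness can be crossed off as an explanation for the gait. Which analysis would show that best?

The usual choice is an equivalence test on hang times, but equivalent times can conceal very unequal strength. Even hyperactive mice may go still on a lid and reach the cutoff on hooked hind paws and a curled tail. That observation rests on one line, so video yours and score all three behaviors.

Next, give three 60-second attempts on a 3 mm rod above cushioning. Record fall time and whether each mouse hauls up its hindquarters and moves along, crediting escape to a post as success. Failure could also involve coordination. For now, keep weakness on your list.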